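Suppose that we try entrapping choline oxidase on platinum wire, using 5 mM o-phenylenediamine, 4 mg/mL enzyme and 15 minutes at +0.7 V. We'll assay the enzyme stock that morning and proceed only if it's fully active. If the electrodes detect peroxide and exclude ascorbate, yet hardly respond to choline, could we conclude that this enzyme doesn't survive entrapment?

A dead stock would be most people's first thought, but your assay covers that.

Your inference takes a finished coating as proof that its intended contents went in. Films grown from little precursor can seal while incorporating hardly any active protein, perhaps because there is less precipitate to carry it.

Your choline oxidase might thus be unharmed and still in the beaker, and you'd discard a workable enzyme. You could conclude only that this recipe gives little activity.

For glucose oxidase, loading can depend heavily on monomer concentration, whatever the enzyme-to-monomer ratio suggests. A 10 mM bath can give fifty times less sensitivity than 300 mM with equally good blocking, whereas fivefold less enzyme at 300 mM need cost nothing. Labs don't all agree, and your enzyme may differ. So coat several wires at 300 mM beside your 5 mM set, keeping the enzyme constant, and compare choline slopes divided by peroxide slopes. A clear recovery would show that the enzyme can survive entrapment.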